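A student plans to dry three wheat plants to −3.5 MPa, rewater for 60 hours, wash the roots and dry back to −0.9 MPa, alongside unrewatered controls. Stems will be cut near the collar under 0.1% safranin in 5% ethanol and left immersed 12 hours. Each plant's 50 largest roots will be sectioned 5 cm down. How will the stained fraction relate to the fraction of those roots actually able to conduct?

At −0.9 MPa, the root tissues have a water deficit. Cutting the stems under dye lets them draw solution down through any xylem that still holds a continuous water column, and safranin marks that route by binding to lignified walls. Gas-filled conduits do not carry this flow. Drying the rewatered plants back to −0.9 MPa supplies the necessary pull while being mild enough to cause little new embolism.

The main question is whether 12 hours allows dye to reach roots that cannot conduct. Diffusion moves a small dye only roughly 5–7 mm in that time, and less when it binds to walls, so it cannot account for staining 5 cm down. Capillarity can fill empty vessels opened by the cut, but the cut is in the stems, and vessel endings and pit membranes in the crown largely separate these from the root vessels. Dye will therefore move overwhelmingly along the water-filled paths to the thirsty tissue. Meanwhile, 12 hours is ample for even a slowly conducting root to draw it 5 cm. Only the cut collar should sit in the dye, and scoring should be based on stained xylem walls.

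A root counts as conducting even if only some of its vessels work, so the measure is a count of roots rather than of flow capacity. The stained fraction should closely approximate the fraction of those 50 roots able to conduct at that level.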